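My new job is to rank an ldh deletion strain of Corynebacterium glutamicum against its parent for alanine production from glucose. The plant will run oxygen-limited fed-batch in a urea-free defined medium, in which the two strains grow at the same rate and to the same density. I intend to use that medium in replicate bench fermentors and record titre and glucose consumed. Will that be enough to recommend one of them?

The detail that matters is that the two strains grow equally well in the very medium and oxygen regime the plant will use. I would be wary if the mutant lagged. A Δldh strain making 3-amino-4-hydroxybenzoate under oxygen limitation reaches roughly half its parent's biomass in urea-free CGXII while making more product, and urea improves its growth. Judging that strain on growth would throw away the better producer, so it calls for comparing both strains with and without urea.

Here I have no growth deficit to misread or repair. Why this mutant keeps up doesn't affect the job, and a ranking obtained in the production medium is the one the plant needs.

So I'll run the replicates side by side with the same volume, agitation, aeration and feeding scheme. I'll calculate yield as total alanine formed divided by total glucose consumed, allowing for feed volume and samples removed. I'm keeping the medium as planned, and I'll recommend the strain with the better fed-batch titre and yield.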